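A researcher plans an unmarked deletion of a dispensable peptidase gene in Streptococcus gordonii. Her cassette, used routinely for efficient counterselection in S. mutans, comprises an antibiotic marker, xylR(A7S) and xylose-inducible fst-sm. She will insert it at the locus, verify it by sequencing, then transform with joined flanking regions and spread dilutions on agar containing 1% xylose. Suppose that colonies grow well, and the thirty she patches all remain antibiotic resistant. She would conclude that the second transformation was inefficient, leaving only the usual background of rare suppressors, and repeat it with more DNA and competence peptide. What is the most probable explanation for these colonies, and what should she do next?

Thirty resistant colonies show that the cassette was retained, but they do not show why. Her reading assumes that xylose kills nearly every cassette-bearing cell, which has been established in S. mutans but not in her S. gordonii strain. Since transformants are normally a small minority, even moderate survival of the parent would hide them completely.

A lethal deletion is unlikely, because the gene is dispensable and has already been disrupted. Sequencing makes an initially defective cassette unlikely too. Poor transformation remains possible, although S. gordonii is readily competent and accepted the first construct. Suppressors can certainly arise, but they should be rare, whereas good growth on dilution plates would fit survival of the general population better.

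That leaves the killing step. It requires xylose to enter, repression to lift, and enough Fst-sm to accumulate to damage this particular host. Fst is a small membrane toxin from a type I toxin-antitoxin system, and its potency need not carry over between species. Sugar uptake and promoter output may also differ. The colonies alone cannot distinguish weak induction from toxin tolerance, but more DNA would correct neither.

The most probable explanation is therefore that these are ordinary, unmutated cassette-bearing cells that Fst-sm fails to kill under these conditions. This is a moderately confident inference, with the precise mechanism less certain.

Before repeating the transformation, she should plate dilutions of the untransformed cassette strain with and without 1% xylose, alongside her working S. mutans strain. A drop of several orders of magnitude would support her original reading. Similar counts on both media, or only a modest drop, are the expected result for S. gordonii, and would call for replacing the counterselection module, for example with mutant pheS and p-chlorophenylalanine, once killing has been confirmed in this host.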